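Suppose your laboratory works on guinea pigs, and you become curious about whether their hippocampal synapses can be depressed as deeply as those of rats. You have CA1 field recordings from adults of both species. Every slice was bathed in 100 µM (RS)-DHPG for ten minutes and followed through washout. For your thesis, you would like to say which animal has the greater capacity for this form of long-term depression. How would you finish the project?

Raise the concentration until the depression stops growing. That means going to 1 mM, and on to 3 mM in dorsal tissue. Fill in the curve with vehicle, 10, 30, 100 and 300 µM, using a fresh slice for every application.

Why go so high? In adult rats, the half-maximal concentration is roughly 120 µM dorsally and 70 µM ventrally. Your existing rat recordings sit halfway up the hill, where a modest difference in sensitivity looks like a difference in capacity. Doubling the dose won't get you to the top. Those values are provisional even for rats, so your guinea pigs must show you their own plateau.

Now for the bench work. You need about 3.7 mg for twenty millilitres at 1 mM. Make it fresh in saline and check the pH, because a 10 mM stock in water would dilute your bath by a tenth. Choose one end of the hippocampus and one cutting method, and keep the first four or so complete slices. Ventral rat tissue depresses much more than dorsal, so careless sampling could manufacture a species difference.

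Collect an input/output curve, from threshold to ten times threshold, before the drug and again after forty minutes of washing. Plot EPSP slope against fibre volley amplitude, which accounts for how many axons you recruited, and fit a straight line. Divide the later gradient by the earlier one, subtract that from one, and multiply by a hundred. That is your percentage LTD.

For each species, fit LTD = maximum × C^h / (EC50^h + C^h), with C as concentration and the Hill slope h free. Use separate extra sum-of-squares F tests for the maxima and the EC50 values.

Before you write "maximum", make sure that your top two concentrations agree and the fit pins down the plateau. And since you cannot assume millimolar DHPG is selective, show that volleys hold steady and that blocking both mGlu1 and mGlu5 prevents the depression.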